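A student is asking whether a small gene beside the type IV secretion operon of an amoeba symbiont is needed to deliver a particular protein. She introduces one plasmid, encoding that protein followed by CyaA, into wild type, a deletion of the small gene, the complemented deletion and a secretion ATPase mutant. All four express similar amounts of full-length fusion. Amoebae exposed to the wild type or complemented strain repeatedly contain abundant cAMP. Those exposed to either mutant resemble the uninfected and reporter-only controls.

**Question 1. Does the negative result in the deletion strain call for moving CyaA to the other end?**

No, it does not. That precaution applies when a protein has been tried in only one orientation and has never shown delivery. The reporter might then be masking a signal or disturbing folding or chaperone binding, even if the blot looks perfect. Here, the identical fusion is delivered by the wild type and fails in the ATPase mutant. Its orientation is therefore validated for this protein, and she can compare strains with the plasmid she has.

**Question 2. How should she complete the analysis?**

First, she should confirm that bacterial dose, amoeba number and sampling time were matched, and that the strains associate with amoebae similarly. Second, she should convert readings to cAMP using the assay's standard curve and normalise every sample in the same way. Third, she should set background from her own uninfected and reporter-only wells, because cutoffs do not transfer between setups. Fourth, she should verify in each independent experiment that wild type exceeds this background and that the ATPase mutant shows a clear drop. Fifth, she should compare the deletion with both wild type and the complemented strain. Finally, she should present the expression blots beside the cAMP values, to show that missing fusion protein does not explain the missing signal.

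**Question 3. What can she conclude?**

If those checks hold, the small gene is needed for detectable delivery of this fusion under her conditions. Recovery on complementation ties the defect to that gene. She should state the reporter's position and the sampling time in her report. The data do not show whether other substrates need the gene. Nor do they locate the secretion signal, since successful delivery with C-terminal CyaA does not prove that the signal lies at the N-terminus.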